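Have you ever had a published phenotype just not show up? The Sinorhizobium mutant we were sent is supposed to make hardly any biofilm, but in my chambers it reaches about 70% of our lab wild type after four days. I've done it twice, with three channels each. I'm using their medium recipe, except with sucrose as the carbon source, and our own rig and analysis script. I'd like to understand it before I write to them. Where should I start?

Start with the sucrose and the wild type, since either could explain the result without anyone being wrong. Published biofilm phenotypes often hold only under particular conditions.

My first bet is the carbon source, which affects growth and exopolysaccharide production in Sinorhizobium and could mask an attachment defect. Use their exact recipe, including the phosphate concentration, which also strongly affects exopolysaccharides. Close behind is the comparator, unless your wild type is the mutant's actual parent. In S. meliloti, for example, Rm1021 lacks functional expR and forms quite different biofilms from strains that have it. If yours is a weak former, 70% of it could still be hardly any biofilm by their standards.

Before growing anything, look at your raw stacks. A generous threshold or settled cells can inflate the mutant's value, and surface coverage can make a thin layer look nearly as good as a mature biofilm. Calculate the same measure they did, and compare absolute thickness and appearance with their figures. Check their timing, flow and any rinse too, because a mutant that attaches slowly may catch up by day four, and gentle flow can leave unattached cells that get counted as biofilm.

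Meanwhile, streak the mutant from the original stock, check its resistance marker and confirm the mutation by PCR, sequencing if necessary. Test colonies from a chamber as well, since wild type carried over in the rig could take over in four days.

Then run mutant and wild type on both carbon sources side by side, three channels each, imaging on days one, two and four. On day four, flush every channel identically at a higher flow that leaves wild-type structures intact, and image the same fields again. If only the mutant washes away, loose cells were hiding its defect. If the defect returns only on their carbon source, you have a conditional phenotype worth reporting. If it appears only early, it is a delay. If it never appears, try their exact assay with their parent strain.

I would ask for that parent and their detailed protocol now. It is a routine request, and you needn't present it as a failure to replicate.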